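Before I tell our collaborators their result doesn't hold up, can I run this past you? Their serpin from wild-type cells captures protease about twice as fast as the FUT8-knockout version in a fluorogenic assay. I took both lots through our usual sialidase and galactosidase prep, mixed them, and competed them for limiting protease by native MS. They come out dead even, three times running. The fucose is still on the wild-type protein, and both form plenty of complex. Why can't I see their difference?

I wouldn't tell them that yet, because your prep may have removed the difference. They presumably assayed intact glycans, while you compared proteins stripped of sialic acid and galactose. Core fucose can favor complex formation indirectly, probably by repositioning the glycan's outer arms near the reactive center loop. M1V antitrypsin loses that advantage on desialylation while antichymotrypsin keeps a fucose effect, so it needs checking for their serpin. The knockout cells may also differ in sialylation or branching, so the real cause could be something you trimmed away. Either way, retaining the fucose doesn't show that you retained the activity difference.

The quickest test is to run both lots in their fluorogenic assay as untreated, mock-digested and digested samples. If the twofold gap disappears only with the enzymes, you have the explanation, and sialidase alone will tell you whether sialic acid accounts for it. If the mock digest also closes the gap, suspect the incubation or cleanup. Alongside that, repeat your competition with untreated protein. If the spectra are too crowded, react first and trim afterward, checking that the covalent complex survives the digest.

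The next possibility is too much protease, since plenty of complex can hide a rate difference as the faster serpin becomes depleted. Aim to consume only 10 to 20% of the total serpin, premix the two lots before adding protease, and normalize the complex ratio to the starting ratio. A twofold difference in capture rate should then give close to twice as much wild-type complex. Run each lot alone too, so you know how much non-fucosylated protein the wild-type contributes.

If the untreated lots still come out even, titrate each against protease and look for cleaved, latent or polymerized serpin. A half-active knockout lot would look twice as slow in their assay, and could look normal in yours if the inactive material was lost during cleanup. Also match their buffer, temperature and any cofactor as closely as MS allows.

For now, I'd tell them that you see no difference after trimming and are checking the intact proteins.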